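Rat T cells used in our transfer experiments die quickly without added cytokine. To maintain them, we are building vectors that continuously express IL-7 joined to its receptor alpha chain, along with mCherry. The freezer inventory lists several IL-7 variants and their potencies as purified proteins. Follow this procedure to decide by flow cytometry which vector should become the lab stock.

1. Take variants from across the potency range, including the bottom. Attachment to the receptor does not equalize ligands and can invert their order, leaving the strongest almost inactive. This rests on limited mouse IL-2 evidence, so treat it as a possibility to test for rat IL-7.
2. Build each with several linkers of differing length and composition that bridge the modeled termini. A poor pairing can hide a good ligand.
3. Wash out cytokine and stain phospho-STAT5 at first expression and on day three, beside fed and starved cells. Two readings distinguish fading signal from absent signal.
4. Inspect mCherry-negative cells, because an attached cytokine may still reach neighbors.
5. Select on the day-five mCherry-positive fraction divided by the day-one fraction, supported by Bcl-2 and dye dilution. Persistence is what the stock must deliver.
6. Before strengthening a failed ligand, check feedback genes and surface versus total fusion. Bright mCherry does not prove the receptor is present.
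7. Confirm normal gamma-chain cytokine responses and limit expression to the intended lineage, since self-supporting autoreactive cells can cause harm.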